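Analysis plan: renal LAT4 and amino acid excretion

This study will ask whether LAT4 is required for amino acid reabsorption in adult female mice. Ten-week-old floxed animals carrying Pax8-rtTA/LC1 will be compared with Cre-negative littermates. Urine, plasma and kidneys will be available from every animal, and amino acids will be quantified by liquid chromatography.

**Timing.** The primary endpoint will be urinary excretion on days 35–36, following three days of cage habituation. All mice will drink 2 mg/mL doxycycline in 2% sucrose during days 0–10 and 28–30. Sampling at two weeks would risk understating the defect, because only about a third of cortical protein is expected to have disappeared, even with mRNA nearly absent.

**Verification.** Cortical and medullary membranes will be immunoblotted separately, since whole-kidney lysate can hide slower cortical loss. Depletion will equal one minus the knockout-to-control ratio of normalized signal, with a cortical target of about 90%. B0AT1 co-staining will locate any residual protein relative to proximal tubules. Transcript levels will not count as verification.

**Comparisons.** Each genotype will receive isocaloric 18% or 40% casein from day 28, because reserve capacity can mask impairment at normal intake. We will estimate genotype, diet and interaction effects across the whole urinary panel, including substrates of cooperating exchangers. Normal plasma values will not exclude a leak.

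**Limits.** Support for this schedule is narrow, and the minimum wait is unknown. Pilot kidneys will be checked at two, four and five weeks.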